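To learn whether an inward-facing cysteine affects a transporter's binding, biochemists modify it chemically in cells and measure how much binding remains. Inhibition can look partial even with reagent in excess, because too little crosses the membrane. Add enough detergent, and the full effect appears.

People mapping chromosome contacts need the enzyme MboI to cut DNA inside fixed tissue. Thick slices handle well but digest badly, possibly because the enzyme moves slowly through crosslinked material, so they cut at about 10 µm. In both jobs, the amount added can be a poor guide to the amount that arrives.

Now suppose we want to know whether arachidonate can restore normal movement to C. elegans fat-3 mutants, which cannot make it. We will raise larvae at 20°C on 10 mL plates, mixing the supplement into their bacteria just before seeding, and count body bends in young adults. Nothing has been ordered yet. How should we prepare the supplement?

Once again we are dosing from outside, and anything held up on the way will look weak. The lipid corresponds to the reagent or enzyme, and the worm's membranes to the cell surface or thick slice. With poor delivery, the animals stay sluggish and we wrongly dismiss arachidonate.

But we can hardly slice or permeabilise an animal that has to crawl, so we change the molecule. The analogy won't tell you how. You need to know that, fed this way, 50 µM methyl arachidonate reduces dauer arrest in daf-7;fat-3 worms while the free acid doesn't, probably because the ester enters more readily.

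So order the methyl ester, dissolve it at 100 mM in ethanol, and mix 5 µL into each plate's bacteria, giving controls ethanol alone. Titrate from there, since movement may need a different dose. If nothing improves, measure the lipid in washed worms before ruling it out.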